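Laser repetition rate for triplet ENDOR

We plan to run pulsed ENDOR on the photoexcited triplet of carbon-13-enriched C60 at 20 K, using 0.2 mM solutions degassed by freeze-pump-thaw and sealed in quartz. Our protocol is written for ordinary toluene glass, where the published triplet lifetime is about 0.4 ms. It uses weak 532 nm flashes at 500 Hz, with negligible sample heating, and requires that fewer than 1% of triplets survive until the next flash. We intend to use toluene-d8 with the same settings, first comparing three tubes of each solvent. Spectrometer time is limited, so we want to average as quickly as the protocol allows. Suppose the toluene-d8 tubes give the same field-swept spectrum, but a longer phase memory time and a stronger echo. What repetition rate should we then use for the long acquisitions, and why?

At 500 Hz you have 2 ms between flashes, or five lifetimes, which leaves about 0.7% of the triplets. You reach 1% if the lifetime rises to roughly 0.435 ms, so what matters is whether deuterating the solvent could lengthen it by about 9%.

The longer phase memory time is no evidence that it does. Deuterons have much smaller magnetic moments than protons, so they dephase the electron spin more slowly, and more echo survives your pulse delays. That concerns coherence over microseconds, whereas the flash rate depends on return to the ground state. The unchanged spectrum suggests the same triplet in a similar environment, though it doesn't measure the lifetime either.

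Deuteration does famously lengthen the triplet lifetimes of aromatic hydrocarbons, but that works mainly through the molecule's own CH stretches, which accept the electronic energy. C60 has none. Its decay runs through its own spin-orbit coupling and cage vibrations, and your carbon-13 enrichment is the same in both solvents.

Could the solvent's CH stretches take enough energy to matter? Your total decay rate is 2,500 per second, and deuteration would have to remove about 200 per second to break the limit. That would mean passing energy worth about four CH quanta across a weak van der Waals contact. Aromatic triplets can live for tens of milliseconds to seconds in protonated glasses, even with hydrogens directly attached, so I'd expect the solvent route to contribute tens per second at most. Singlet oxygen is very sensitive to solvent deuteration, but it has a smaller energy gap and almost no internal route for losing energy. Quenching by residual oxygen or triplet encounters should also be negligible in a degassed, rigid glass with molecules some 20 nm apart.

As for going faster, the nominal ceiling is about 540 Hz. That buys only 4% in signal to noise and uses all the margin on an approximate lifetime.

Stay at 500 Hz. I'm fairly confident the lifetime will be effectively unchanged, and the stronger echo will shorten your acquisitions anyway.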